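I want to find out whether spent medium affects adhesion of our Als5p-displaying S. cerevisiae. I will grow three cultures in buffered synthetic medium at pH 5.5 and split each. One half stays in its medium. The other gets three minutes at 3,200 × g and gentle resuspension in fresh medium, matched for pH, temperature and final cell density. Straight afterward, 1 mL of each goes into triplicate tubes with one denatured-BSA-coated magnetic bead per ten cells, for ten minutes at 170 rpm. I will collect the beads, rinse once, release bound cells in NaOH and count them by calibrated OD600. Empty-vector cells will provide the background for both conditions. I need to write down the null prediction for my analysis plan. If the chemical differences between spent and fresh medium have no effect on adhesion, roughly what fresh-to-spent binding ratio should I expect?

A ratio of one requires the two halves to be equally adhesive apart from any effect of their medium. Splitting each culture controls for growth history and Als5p expression, while pH, temperature and density are matched. Ten minutes allows little growth, and any quick response to fresh glucose belongs to the chemical effect I am testing. Clumps could distort OD600, but NaOH should disperse them in both conditions.

Only the fresh half gets pelleted and resuspended, however. For ordinary yeast, three minutes at 3,200 × g is harmless handling, but Als5p responds to force. Stretching exposes its amyloid-forming segment, allowing the molecules to cluster into surface patches that strengthen adhesion and aggregation. Is this spin enough to matter? A yeast cell has a buoyant mass of roughly five picograms, so it bears down with about 150 piconewtons, within the range that can unfold protein domains. That load will be shared among contacts, but the pellet also packs sticky cells together, and even gentle resuspension must pull on their adhesins to separate them.

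The cells then meet the beads immediately, leaving little time for any clustering to relax. Shaking at 170 rpm is common to both halves, but I have no reason to think it activates them so fully that the head start disappears. Empty-vector subtraction cannot remove the difference, since those cells have no Als5p to activate. Nor can I count on bead saturation to hide it, because cells can attach to others already bound. Extra binding caused by handling would thus look like stimulation by fresh medium.

For the protocol as written, I expect a ratio above one even if the chemistry does nothing. My rough guess is 1.5, with moderate confidence in the direction and too little in the size to test against it. I will therefore spin and resuspend both halves identically, returning the spent half to its own supernatant, and record a null ratio of about one for that revised design.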